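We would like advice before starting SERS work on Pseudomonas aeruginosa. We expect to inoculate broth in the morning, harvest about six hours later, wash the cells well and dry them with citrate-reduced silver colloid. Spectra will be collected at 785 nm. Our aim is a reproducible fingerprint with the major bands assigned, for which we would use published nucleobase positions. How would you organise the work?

Your six-hour harvest stands out. At that age, washed and dried PAO1 gives a spectrum dominated by pyocyanin, a pigment that is normally secreted. It is insignificant at 3 hours and at 24 hours, when the broth is blue-green. Neither thorough washing nor broth colour therefore justifies a nucleobase assignment. Some isolates do fit that assignment, and the timing is not established for other media, so test your own cultures as follows.

1. Inoculate at OD 0.15 and harvest at 3, 6 and 24 hours. Repeat this on three separate days.
2. Bring each harvest to OD 0.3. Raising a few times 10⁸ CFU/mL by five- to tenfold can alter the bands.
3. Centrifuge 1 mL at 9,000 × g for 3 minutes. Wash three times with water to remove medium, which mimics bacterial bands, and save the last wash.
4. Mix the pellet with 80 µL of colloid. Put 10 µL drops on aluminium foil within 10 minutes and air dry for 90–180 minutes.
5. Filter the saved wash at 0.22 µm, combine 60 µL with 80 µL of colloid and dry it identically. Prepare blank colloid and a pyocyanin standard too.
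6. Measure the dried rings at 785 nm with a spot about 60 µm wide.
7. Look for the whole pyocyanin pattern. If only the cell samples have it, report it as cell-associated. If the wash also has it, add washes and retest. If it is absent throughout, compare with nucleobase standards, without inferring that the strain makes no pigment.
8. Adopt the harvest time that agrees best between days, which is usually 6 hours.

Should the full check be impossible, use 6 hours and OD 0.3. Consider pyocyanin alongside the guanine-, adenine- and uracil-related bands near 663, 735 and 799 cm⁻¹, and finalise the labels once the whole pattern matches standards on your colloid.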